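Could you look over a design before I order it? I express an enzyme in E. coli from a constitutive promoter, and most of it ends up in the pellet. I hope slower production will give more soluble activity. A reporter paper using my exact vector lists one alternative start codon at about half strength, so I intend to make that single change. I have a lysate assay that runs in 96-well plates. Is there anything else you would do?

I would order a degenerate primer, with N at all three start positions. That "half" belongs to the reporter. On your enzyme, the same codon could be near full strength or far weaker, and its rank could change despite the identical vector.

Clone the pool, grow two plates of colonies with your current construct in several wells, and measure soluble activity and cell density. Take whichever clones perform best, then identify their codons and confirm them in fresh constructs. Check total and soluble protein before crediting any gain to lower expression.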